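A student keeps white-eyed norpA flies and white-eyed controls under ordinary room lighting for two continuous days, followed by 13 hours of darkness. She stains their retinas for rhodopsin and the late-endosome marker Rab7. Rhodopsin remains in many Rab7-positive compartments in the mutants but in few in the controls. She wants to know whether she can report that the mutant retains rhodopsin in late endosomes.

**1. How does this pattern arise?** Light drives rhodopsin into endosomes. Controls largely clear it during darkness, while these mutants retain it.

**2. When would room lighting be a concern?** It risks missing early Arl8 changes in white-eyed flies with a mild crumbs allele, an assay that calls for 2,100–2,500 lux with 12-hour nights.

**3. Should she change anything?** No. She is measuring rhodopsin retention in norpA, for which room light suffices, and brighter lamps could add damage. She should quantify retention per retina and report the comparison as usual.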